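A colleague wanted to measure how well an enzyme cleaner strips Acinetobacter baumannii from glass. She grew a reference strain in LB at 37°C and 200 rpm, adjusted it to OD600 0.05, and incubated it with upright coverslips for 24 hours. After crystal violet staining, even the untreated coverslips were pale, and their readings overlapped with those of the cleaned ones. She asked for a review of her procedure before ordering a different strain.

The detail that matters is the 200 rpm. In A. baumannii, the way the starter was grown carries over into the assay, and a shaken starter gives much less biofilm on glass at 24 hours than a static one. Adjusting the OD equalizes density without erasing that history. Quorum-sensing signals build up in still cultures and probably prepare the cells to attach, though that explanation is unproven. She should keep her strain for now and proceed as follows.

1. Pick a fresh colony into low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl).
2. Grow it for about 24 hours at 37°C without shaking. This is the essential change. Keep the vessel, volume and age constant, and report them along with the lack of agitation.
3. Mix only at harvest, read the OD600, and dilute promptly to 0.05 in fresh low-salt LB. The starter volume is 0.05 times the final volume, divided by the measured OD. A shaken subculture in between could undo the benefit.
4. Stand 18 mm coverslips vertically in a 12-well plate, with 3 mL per well, for 24 hours at 37°C. Include sterile medium blanks.
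5. Apply the cleaner or control liquid, dry the coverslips, and stain with 0.04% crystal violet for 20 minutes. Wash, extract with 33% acetic acid, and read at 600 nm.

The size of the improvement is less certain than its direction, so she should first run untreated coverslips from static and shaken starters of equal age, diluted to equal OD, with at least three independent cultures each. Dividing the blank-corrected static reading by the blank-corrected shaken reading gives her gain. If the static replicates scatter little relative to the reduction she hopes to detect, she can test the cleaner, using static starters throughout. Her result will describe stained biomass and will not show whether cells were killed.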